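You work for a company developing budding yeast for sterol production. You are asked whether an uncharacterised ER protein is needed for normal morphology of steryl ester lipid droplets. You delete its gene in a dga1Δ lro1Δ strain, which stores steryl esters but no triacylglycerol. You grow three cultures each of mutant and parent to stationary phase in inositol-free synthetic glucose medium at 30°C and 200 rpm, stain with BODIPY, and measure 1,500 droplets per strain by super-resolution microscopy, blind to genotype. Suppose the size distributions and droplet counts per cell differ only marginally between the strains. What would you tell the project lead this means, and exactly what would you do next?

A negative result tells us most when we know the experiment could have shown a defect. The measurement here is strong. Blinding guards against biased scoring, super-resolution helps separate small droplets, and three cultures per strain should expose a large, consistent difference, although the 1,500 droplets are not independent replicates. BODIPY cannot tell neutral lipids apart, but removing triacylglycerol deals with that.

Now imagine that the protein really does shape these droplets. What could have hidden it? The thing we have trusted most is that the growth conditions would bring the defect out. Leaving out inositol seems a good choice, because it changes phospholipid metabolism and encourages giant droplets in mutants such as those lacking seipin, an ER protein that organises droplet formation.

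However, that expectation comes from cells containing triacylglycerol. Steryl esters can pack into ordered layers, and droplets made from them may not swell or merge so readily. Our counts per cell are already in hand, and we have used them only to compare strains. What do they say in absolute terms? If the parent has just one or two small droplets, there may be too little stored lipid to build abnormal ones, however the esters pack. We would then need more ester before judging the protein.

We have also assumed that 30°C is a neutral choice, and first principles give no warning otherwise. A small amount of experimental evidence on these strains points to an exception: they store little ester at 30°C, and seipin loss looks mild. At 37°C they tend to make more droplets, and seipin mutants show both tiny and supersized ones, so ester droplets can indeed become visibly abnormal. Whether that extends to our protein is unknown.

Tell the lead that we cannot yet call the protein dispensable, because sparse droplets may be masking a defect. Next, repeat the blinded triplicate comparison in the same medium after 24 hours at 37°C. Include a seipin deletion in this background as a benchmark, and confirm that the parent's droplet count rises.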